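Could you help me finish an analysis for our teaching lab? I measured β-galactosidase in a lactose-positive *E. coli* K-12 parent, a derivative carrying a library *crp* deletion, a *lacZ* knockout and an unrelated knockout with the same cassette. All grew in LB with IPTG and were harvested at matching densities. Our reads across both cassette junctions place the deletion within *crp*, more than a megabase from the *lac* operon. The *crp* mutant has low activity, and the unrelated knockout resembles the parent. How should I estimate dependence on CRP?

You can use the ordinary comparison with the strains you already have. A library knockout misleads when its deletion also removes part of the target gene or its control region, which is chiefly a risk when regulator and target are neighbors. Your junction reads put the deletion inside *crp* and far from *lac*, so there is no reason to rebuild it. Here is how I would proceed.

1. Subtract the reagent blank and use readings from the period when color increased linearly. A saturated parent reaction would make the difference between strains look too small.

2. Normalize each reading for reaction time, culture volume and cell density. Average technical replicates within each culture, and treat independently grown cultures as your replicates.

3. Take the *lacZ* knockout as the background. It shows how much signal the cells give without the enzyme you are studying.

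4. Plot the unrelated knockout beside the parent. Their similarity indicates that the cassette itself does not explain the loss of activity.

5. Calculate the dependent fraction as (parent − *crp* knockout) / (parent − *lacZ* knockout). A value near one means that nearly all LacZ activity requires CRP under these conditions. This assumes a similar background in all strains, which is reasonable if the *lacZ* knockout reads close to the blank.

6. Calculate that fraction for each independent set of cultures, and report its mean and uncertainty. State the medium, IPTG concentration and harvest density, because the answer depends on growth conditions.

7. If you want the usual genetic confirmation, supply *crp* alone on a plasmid and compare it with an empty vector. Activity should recover.

You can then describe the result as the dependence of β-galactosidase activity on CRP in your medium. As with any regulator knockout, that figure includes both direct effects on transcription and indirect effects through the cell's physiology.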